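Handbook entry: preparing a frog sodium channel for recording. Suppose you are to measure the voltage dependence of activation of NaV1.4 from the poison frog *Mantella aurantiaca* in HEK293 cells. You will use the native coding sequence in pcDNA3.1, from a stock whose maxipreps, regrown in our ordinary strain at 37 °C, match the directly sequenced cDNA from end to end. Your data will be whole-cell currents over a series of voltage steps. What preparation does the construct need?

Use the construct as it is. NaV1.4 genes from two other poison frogs, *Phyllobates terribilis* and *Dendrobates tinctorius*, recombine in *E. coli* in this vector, even after routine codon optimization. Recoding as far as possible from the original DNA stabilizes those two, and is worth ordering when a gene rearranges even in a strain for unstable DNA at 30 °C. Your gene stays correct after regrowth at preparation scale, so it has no instability to cure.

1. Grow the plasmid in the ordinary strain at 37 °C, since those conditions preserve it.
2. Digest and sequence new preparations as usual, so that you know what goes into the cells.
3. Transfect with an EGFP marker to identify cells for patching. Include mock-transfected cells, because HEK293 cells can have small currents of their own.
4. If verified DNA gives little current and EGFP is also weak, check cell health and the transfection reagent. A weak marker points toward poor delivery.
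5. Keep the native sequence and go ahead with the activation recordings.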